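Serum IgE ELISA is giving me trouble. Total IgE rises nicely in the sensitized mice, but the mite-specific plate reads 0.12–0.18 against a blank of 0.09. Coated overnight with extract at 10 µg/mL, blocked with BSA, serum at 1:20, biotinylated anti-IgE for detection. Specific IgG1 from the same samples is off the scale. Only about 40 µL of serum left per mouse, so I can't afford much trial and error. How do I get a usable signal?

Most likely the abundant IgG1 is occupying the coated allergen and blocking the much scarcer IgE. I'd deplete IgG with protein G, testing on a pool first.

1. Pool 3 µL from each sensitized mouse, and make a matching control pool.
2. Dilute 1:10 and mix half with excess washed protein G beads (about one packed volume per volume of original serum) for an hour. Spin and keep the supernatant.
3. Compare depleted and untreated pools at a final 1:20 and 1:40, overnight at 4°C. Half-area plates need only 25 µL per well, so duplicates at 1:20 use 2.5 µL of serum.
4. Detect with your anti-IgE, streptavidin-HRP and TMB. Include anti-IgE-coated wells with IgE standard to verify detection, and check that specific IgG1 fell.

If the signal rises, process the individual samples that way. If it stays weak, try coating at 50 µg/mL and using poly-HRP streptavidin, watching the control pool for background.

The fallback is to capture with anti-IgE and detect with biotinylated extract, which avoids IgG competition. Keep 15 µL per mouse frozen for that. Specific IgE can be very low in short mite protocols, so if both formats fail, total IgE plus specific IgG1 is reasonable evidence of sensitization.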